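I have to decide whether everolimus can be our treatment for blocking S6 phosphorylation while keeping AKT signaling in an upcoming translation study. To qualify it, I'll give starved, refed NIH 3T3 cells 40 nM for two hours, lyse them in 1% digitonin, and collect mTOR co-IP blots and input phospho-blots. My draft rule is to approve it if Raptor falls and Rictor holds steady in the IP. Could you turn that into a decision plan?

Base the approval on the phospho-blots. Under your conditions, everolimus lowers Rictor along with Raptor in the IP while sparing AKT S473, so your draft rule would reject a treatment that does what you need.

Quantify the IP separately, without using Rictor as a reference. Divide each partner by precipitated mTOR, divide that by the matching refed vehicle ratio, and describe the decreases as lower recoverable association.

If phospho-S6 falls and phospho-AKT S473 is preserved, approve this two-hour treatment for the translation study, even with less Rictor on the beads.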